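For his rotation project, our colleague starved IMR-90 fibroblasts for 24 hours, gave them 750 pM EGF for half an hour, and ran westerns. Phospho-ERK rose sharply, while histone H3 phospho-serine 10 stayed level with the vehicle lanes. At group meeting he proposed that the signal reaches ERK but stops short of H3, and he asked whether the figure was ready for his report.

It needs another blot. In starved human fibroblasts, the detectable EGF-driven gain in serine-10 phosphate lies on tails also dimethylated at lysine 9, which many ordinary phospho-H3 antibodies cannot read. He should rerun the lysates with an H3K9me2S10ph antibody beside his current one, after confirming on peptide spots that it binds the dual mark but neither single mark nor unmodified H3. Each signal should be corrected for loading and compared with its own vehicle mean. Not every lab sees this pattern, so he should let the paired blots decide.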